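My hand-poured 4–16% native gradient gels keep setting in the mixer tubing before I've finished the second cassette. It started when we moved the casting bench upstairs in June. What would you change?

It's probably warmer upstairs, which speeds polymerisation considerably. I'd chill both solutions on ice for 15 minutes, cool the mixer, and cut both APS and TEMED by about a third. Reasonable starting points are 0.04% APS and 0.04% TEMED in the light solution and about half that in the heavy one, which tends to set first.

Add the catalysts only when everything is connected, and catalyse a separate batch for each cassette so the second isn't ageing while you pour the first. Flush the mixer and tubing with water immediately between pours. Replace the tubing now too, because old gel narrows the bore and slows the flow. Aim for five to ten minutes per cassette, out of direct sun.

Before risking more gels, catalyse 1 mL of each solution in capped tubes and time them on that bench. You want them liquid for at least twice your pouring time, but set within about an hour. If they're still too quick, reduce the catalysts again, and check whether someone opened fresh APS or TEMED around June, since fresh stocks are more potent.

If the 4% end turns out soft, restore the catalyst in the light solution only and rely on chilling. During really hot spells, cast first thing in the morning.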